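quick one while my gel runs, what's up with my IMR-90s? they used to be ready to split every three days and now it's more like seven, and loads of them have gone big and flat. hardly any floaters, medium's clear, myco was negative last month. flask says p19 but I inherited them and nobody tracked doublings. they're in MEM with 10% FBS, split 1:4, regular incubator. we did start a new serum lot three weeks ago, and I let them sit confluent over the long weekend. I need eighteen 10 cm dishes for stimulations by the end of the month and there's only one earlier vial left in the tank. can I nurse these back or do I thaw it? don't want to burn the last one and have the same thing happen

Thaw it, but sort out the serum first. Big, flat, slow IMR-90s are most likely senescent and won't recover. At 1:4, p19 could mean 38 doublings plus any uncounted history. The serum may contribute, but one confluent weekend is unlikely to.

Today, seed your current cells in the new serum and the old (or another proven) lot, then count after four or five days. If they rebound in proven serum, keep the vial.

Otherwise, thaw into proven serum, split at 80% confluence, use 3 to 5% oxygen if available, and log doublings. Freeze several vials within two passages. Allow two to three weeks for eighteen dishes, so if time is tight, thaw into proven serum now. Order low-passage cells too if that vial is only slightly younger.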